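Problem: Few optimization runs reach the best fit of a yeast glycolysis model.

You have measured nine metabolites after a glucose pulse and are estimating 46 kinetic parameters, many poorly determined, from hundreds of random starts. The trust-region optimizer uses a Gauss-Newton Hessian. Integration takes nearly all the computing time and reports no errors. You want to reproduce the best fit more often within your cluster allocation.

Likely cause: Check whether the optimizer solves each trust-region subproblem exactly. Even when that algebra costs nothing, it usually yields fewer successful starts per gradient evaluation than a two-dimensional solve, probably because it follows the approximate Hessian's errors more closely.

Remedy: Select the two-dimensional subspace option. Given the bound-scaled gradient ĝ and Hessian H, it obtains the Newton direction −H⁺ĝ by SVD-based least squares and orthonormalizes that direction and ĝ into Q. It then minimizes ĝᵀQq + ½qᵀQᵀHQq with ‖q‖ no larger than the trust radius, and converts Qq back to parameter units. Keep the bounds finite and plausible, since widening them tends to hurt.

Verification: Experience differs between laboratories and the explanation is unproven, so run both solvers from identical starts. Count runs ending within two negative log-likelihood units of the best fit found by either, and divide by each solver's total gradient evaluations. Read the raw counts too, because early termination can flatter the ratio. Return to the exact solver if it clearly wins.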